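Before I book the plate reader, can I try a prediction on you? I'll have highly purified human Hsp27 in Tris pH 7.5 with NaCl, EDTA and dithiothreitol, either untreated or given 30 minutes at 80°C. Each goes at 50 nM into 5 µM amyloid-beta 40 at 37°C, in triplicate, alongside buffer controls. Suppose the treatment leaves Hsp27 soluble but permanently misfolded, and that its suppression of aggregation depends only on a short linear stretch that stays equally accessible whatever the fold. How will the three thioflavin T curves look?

If suppression depends only on a linear stretch that remains equally accessible, misfolding alone cannot change it. The comparison then turns on whether heating alters that stretch chemically, changes the delivered dose, or changes something else in the well.

Tris becomes more acidic when heated, falling from pH 7.5 to roughly 6.2 at 80°C, and recovers on cooling. Thirty minutes under those conditions should cause little backbone cleavage or deamidation, whereas erasing activity would require damage to a large share of the relevant stretches. Some dithiothreitol will oxidize, but EDTA limits metal-catalyzed oxidation and helps protect Hsp27's single cysteine. EDTA, reductant and salt can also influence amyloid-beta aggregation, but their carryover is shared by both protein samples and the matched buffer control.

Tube walls and evaporation could alter the dose. Adsorption matters most if the protein is heated at nanomolar concentration, but a stock that stays soluble, is heated in a capped tube and is spun down before dilution should deliver nearly the same amount. Both preparations then meet the same plate surface in a hundredfold molar excess of peptide.

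Misfolded Hsp27 might also bind thioflavin T. At 50 nM, however, it amounts to about 1 µg/mL against roughly 22 µg/mL of amyloid-beta. It could add a small baseline offset, but is unlikely to mimic a growing fibril signal or deplete micromolar dye.

The buffer control should therefore show the usual lag, rise and plateau, while the untreated and heated Hsp27 curves should be suppressed to about the same degree and essentially overlap. At a 1:100 ratio, suppression will most likely appear as a longer lag and slower rise, with lower fluorescence during the run, although both curves may eventually approach the control plateau. Heated Hsp27 will not serve as an inactive control under this supposition.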